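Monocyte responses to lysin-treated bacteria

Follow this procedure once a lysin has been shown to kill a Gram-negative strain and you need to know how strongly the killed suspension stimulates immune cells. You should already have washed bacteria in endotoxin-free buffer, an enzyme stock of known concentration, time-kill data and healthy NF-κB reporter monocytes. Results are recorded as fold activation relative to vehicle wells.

1. Choose a treatment that leaves no colonies, since living bacteria can destroy the reporter cells.
2. Reserve some whole lysate before spinning, as active material may sediment.
3. **Do not filter the main sample.** Its entire signal can disappear at a 0.22 µm membrane, perhaps because lysin binds bacterial components into large complexes. Low-binding membranes would hold these back as well.
4. Filter one matched aliquot. The effect is not widely documented, and this pair shows whether your enzyme is affected.
5. Verify sterility by spreading 100 µL of each fraction, with lysin neutralized. Plates must remain blank at 37°C overnight or longer. Otherwise, repeat with harsher treatment.
6. Assay the resuspended fractions together, with suitable antibiotics, buffer, enzyme-only and agonist controls, and a viability readout to catch toxicity. An active filtrate of untreated culture does not validate filtering a lysate.
7. Calculate the share removed as (unfiltered fold − filtered fold) / (unfiltered fold − 1). This is meaningful only with linear readings and definite unfiltered activation.
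8. Report the less processed fraction whenever handling lowers the response, because the other understates total activity.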